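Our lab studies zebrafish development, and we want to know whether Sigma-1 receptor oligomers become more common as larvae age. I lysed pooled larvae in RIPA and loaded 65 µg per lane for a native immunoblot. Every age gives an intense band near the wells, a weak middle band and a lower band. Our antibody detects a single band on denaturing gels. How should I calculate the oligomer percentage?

Run knockout larvae beside wild type on the native gel, and count only bands that disappear. Your intense upper band is probably background that would inflate the percentage, since specificity on denaturing gels need not carry over. Expect it to weaken at 25 µg, though that alone is inconclusive. Check that treating live larvae with the antagonist BD-1047 shifts signal from the lower band to the middle. If the controls agree, report 100 × middle/(middle + lower). This pattern is known from one cell line, so keep the labels provisional until your fish confirm them.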